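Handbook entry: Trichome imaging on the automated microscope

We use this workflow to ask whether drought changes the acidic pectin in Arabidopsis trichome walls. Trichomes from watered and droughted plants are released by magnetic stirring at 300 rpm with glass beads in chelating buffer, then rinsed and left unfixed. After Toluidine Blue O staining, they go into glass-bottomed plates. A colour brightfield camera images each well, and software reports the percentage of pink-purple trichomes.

The usual approach is to stain for five minutes, as for sections, but most stirred trichomes are still clear or faint by then. The software would call them negative, probably just because intact cells admit dye slowly.

1. Stir all batches identically, since rougher handling speeds staining.
2. Mix 20 µL of suspension with 20 µL of aqueous 0.02% (w/v) dye in a closed tube. **Leave it for 60 minutes** in the dark at room temperature, so that slow cells can take up colour.
3. Before filling plates, sample both treatments at 5, 30, 60 and 120 minutes, and adopt one time at which both have levelled off. The hour rests on qualitative evidence and needs this check.
4. Include vortexed trichomes, which mostly stain within five minutes, to confirm that the dye works.
5. Image in aqueous liquid and divide the pink-purple count by all whole trichomes. Check that the software detects transparent ones, because dropping them may select for damage.
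6. If many stay pale, stain longer before attributing anything to drought.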